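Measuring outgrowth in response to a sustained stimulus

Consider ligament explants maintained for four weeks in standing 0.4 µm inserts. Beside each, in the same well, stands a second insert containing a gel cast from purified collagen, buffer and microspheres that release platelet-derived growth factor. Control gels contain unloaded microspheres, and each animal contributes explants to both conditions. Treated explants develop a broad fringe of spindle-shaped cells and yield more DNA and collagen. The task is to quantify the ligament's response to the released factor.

The neighboring gel was cast without cells, so the ligament is the only living tissue in the well. Had the gel contained fibroblasts, the fringe would need tracing, because such cells can reach an adjacent insert over several weeks and resemble outgrowth. Reports of this are limited and inconsistent across laboratories, and anyone using a cellular gel should check it directly. Here, the new cells must come from the explant, and standard analysis applies.

Measure outgrowth on coded images by subtracting the explant's area from the total area covered by tissue and cells. Harvest each explant together with its fringe, then determine DNA and collagen against standard curves. Adjust for starting size in the same way in both groups.

Average replicates within each animal and condition, subtract control from treated values, and report the mean paired difference with a confidence interval. The unloaded microspheres control for the carrier, so the difference can be read as the ligament's own response to the released growth factor.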